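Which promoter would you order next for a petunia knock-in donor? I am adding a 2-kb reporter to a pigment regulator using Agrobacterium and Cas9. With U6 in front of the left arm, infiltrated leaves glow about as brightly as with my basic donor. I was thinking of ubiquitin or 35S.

Try U6 again, this time outside the right arm and facing back into the reporter. Placement can separate no benefit from a severalfold gain, even with an insert that long. Infiltrate the right-end, left-end and promoterless donors with the same Cas9 and guides on at least three independent occasions. Normalize two-day activity to the promoterless donor and keep the best. The better end is not established for petunia, so check both before changing promoter class or accepting the basic donor, which may give no stable plants.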